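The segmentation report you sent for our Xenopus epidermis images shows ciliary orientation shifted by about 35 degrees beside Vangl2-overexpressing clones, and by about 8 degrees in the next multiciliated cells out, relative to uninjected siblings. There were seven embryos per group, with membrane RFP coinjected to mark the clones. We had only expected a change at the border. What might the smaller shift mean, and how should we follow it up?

The 8 degrees could be polarity disruption spreading through the intervening cells, which is plausible for Vangl2. However, with seven embryos and uninjected controls, it could also reflect embryo variation or injection effects.

Start with the existing images. Calculate one circular mean per embryo at each distance, counting all intervening cells. Propagation should fade with distance and depend on which side of the clone you measure, whereas a uniform offset suggests axis alignment or injection. Check for faint RFP too, since weakly expressing cells could extend the true border.

Then repeat with RFP-only clones, scoring blind, with about fifteen embryos per group across three clutches. If the shift persists, look for redirected, low-dose GFP-Prickle2 in the intervening cells. If that is unclear, compare Vangl2 and RFP-only clones in epidermis depleted of Vangl2's partner, Frizzled. Provided the border response disappears and orientation remains scorable, any remaining distant shift is probably nonspecific, so subtract it. Until then, report only the border effect as established.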